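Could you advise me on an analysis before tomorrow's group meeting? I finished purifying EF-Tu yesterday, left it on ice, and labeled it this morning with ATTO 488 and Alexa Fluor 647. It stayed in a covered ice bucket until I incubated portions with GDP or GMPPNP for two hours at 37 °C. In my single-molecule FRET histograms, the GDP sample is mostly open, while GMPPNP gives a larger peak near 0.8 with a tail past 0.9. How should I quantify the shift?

Fit the open and compact peaks as usual, keeping the tail in your data. Select doubly labeled molecules, divide the compact area by the total area, and compare that fraction between nucleotides.

Bursts at 0.9–1 deserve suspicion when labeled EF-Tu has been frozen and thawed, which can unpredictably add a population resembling the compact state. Your protein was labeled this morning and has never been frozen, so that explanation does not apply. Present the shift toward compact as preliminary, and repeat it until you have at least three measurements from two purifications.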